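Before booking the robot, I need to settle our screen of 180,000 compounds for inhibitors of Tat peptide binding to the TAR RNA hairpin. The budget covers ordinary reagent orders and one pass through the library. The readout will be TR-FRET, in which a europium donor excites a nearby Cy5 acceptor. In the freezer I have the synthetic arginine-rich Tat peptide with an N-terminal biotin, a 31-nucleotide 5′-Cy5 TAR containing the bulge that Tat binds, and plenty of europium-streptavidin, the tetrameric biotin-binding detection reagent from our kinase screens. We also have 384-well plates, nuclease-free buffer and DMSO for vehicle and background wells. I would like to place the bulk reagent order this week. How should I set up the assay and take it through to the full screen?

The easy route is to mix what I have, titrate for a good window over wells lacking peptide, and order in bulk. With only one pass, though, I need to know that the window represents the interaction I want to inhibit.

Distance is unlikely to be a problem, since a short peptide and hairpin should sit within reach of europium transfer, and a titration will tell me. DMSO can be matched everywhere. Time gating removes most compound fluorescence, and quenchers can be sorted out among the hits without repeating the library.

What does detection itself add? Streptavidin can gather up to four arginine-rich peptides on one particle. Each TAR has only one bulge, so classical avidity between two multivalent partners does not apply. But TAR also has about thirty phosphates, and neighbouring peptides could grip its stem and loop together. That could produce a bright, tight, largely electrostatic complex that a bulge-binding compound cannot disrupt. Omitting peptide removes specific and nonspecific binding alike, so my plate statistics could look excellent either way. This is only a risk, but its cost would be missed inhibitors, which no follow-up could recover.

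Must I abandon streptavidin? I think I should plan to. Sparse loading would leave most occupied tetramers with one peptide, but some would still carry several, and if those grip RNA much more tightly they could supply most of the signal. The empty ones would add donor background. Moving the biotin to TAR would only build a cluster of polyanions for a cationic peptide to stick to. The main attraction of streptavidin is that I already own it, which counts for little when another peptide is an ordinary order and the library cannot be run twice.

So this week I will hold the bulk purchase and order a small batch of Tat peptide carrying a single europium chelate, together with unlabelled Tat and a bulgeless Cy5 hairpin. I will titrate the labelled peptide against my 31-nucleotide TAR in near-physiological salt with a little detergent, and work at or below the apparent dissociation constant.

Even a lone peptide can bind through charge, so two results will decide whether the format is acceptable, however bright it is. Deleting the bulge must remove much of the signal, and a modest excess of unlabelled Tat must compete most of it away. When those hold, and pilot plates give Z′ above 0.5 between DMSO and competed wells, I will order in bulk, book the robot, screen once and confirm hits by dose response.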